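A microscopist would naturally assume that a microglial stain shows all microglia. In mixed rat brain cultures, however, the lectin IB4 lights up round, activated cells and can leave branched ones lost in the background. Totals come out low unless an antibody recognising both forms is used.

Similarly, sequencing that captures only monophosphate RNA ends misses cuts that leave a hydroxyl. In Bacillus subtilis lacking RNase J1, such ends appear after an unidentified activity trims two nucleotides, so the cut is misplaced. Both methods let one visible form speak for all.

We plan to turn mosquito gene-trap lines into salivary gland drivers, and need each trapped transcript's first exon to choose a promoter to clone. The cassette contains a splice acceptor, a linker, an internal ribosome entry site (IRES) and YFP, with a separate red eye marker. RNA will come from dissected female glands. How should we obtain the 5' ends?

This job also recognises a processed molecule by one small part, so any version lacking that part drops out. Primers beside the designed acceptor would be as selective as the lectin. On evidence from one mosquito construct, splicing can use a cryptic acceptor just before the reporter, removing linker and IRES while preserving fluorescence. Those transcripts would vanish like the branched cells, and a minority isoform, like the trimmed end, could be taken as typical. We might abandon a useful promoter. Anchor instead in the coding sequence that fluorescence requires.

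1. For 5' RACE, reverse transcribe from 200–300 bases inside YFP, avoiding sequence shared with the marker.
2. Nest antisense primers at 120–180 and 50–100.
3. Sequence products, including unexpectedly short ones.
4. Read upstream to the actual junction, which should follow a cassette AG and match a host donor.
5. Trim cassette bases and map the remaining exons.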